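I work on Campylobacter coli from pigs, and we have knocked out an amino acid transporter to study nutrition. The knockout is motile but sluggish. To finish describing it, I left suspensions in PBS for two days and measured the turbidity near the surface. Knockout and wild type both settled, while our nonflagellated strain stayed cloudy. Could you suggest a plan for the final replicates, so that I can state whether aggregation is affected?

Try a different suspension medium before you replicate. In the related C. jejuni, partly impaired flagella can go unnoticed in both PBS and plain Mueller-Hinton (MH) broth, yet give reduced settling in MH with 0.002% Tween-20 at 24 hours. Waiting two days can erase that difference. Your sluggish knockout could be similar, and your cloudy control shows only that you can detect total flagellar loss.

The evidence is limited even in C. jejuni, so treat this as a pilot for your species.

1. Grow the wild type, the nonflagellated strain and preferably three independent knockouts overnight on MH agar. Separate clones protect you from being misled by phase variation.
2. Collect the cells in MH broth and make 5 mL suspensions at OD600 1.0, each containing 10 µL of 1% Tween-20. Use three glass tubes per strain.
3. Make matching sets in PBS and detergent-free MH.
4. Withdraw the uppermost 1 mL at once for a starting OD600, blanking with the corresponding medium.
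5. Let the remaining 4 mL stand untouched on the bench, in air. Gently sample the uppermost 1 mL at 24 hours for your main comparison, and again at 48.
6. Express aggregation as 100 × (starting OD − later OD) / starting OD.

Look for knockout values between those of the two controls. A lag that disappears on the second day points to slower clumping. Should knockout and wild type both clear within a day, set up extra tubes for earlier readings.

Once you have chosen conditions, keep them for fresh-culture replicates and describe all the media you tested. Back up the outcome by restoring the gene, counting flagella by electron microscopy and measuring swimming in 0.4% MH agar. For now, you can say only that you saw no difference in PBS after two days.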